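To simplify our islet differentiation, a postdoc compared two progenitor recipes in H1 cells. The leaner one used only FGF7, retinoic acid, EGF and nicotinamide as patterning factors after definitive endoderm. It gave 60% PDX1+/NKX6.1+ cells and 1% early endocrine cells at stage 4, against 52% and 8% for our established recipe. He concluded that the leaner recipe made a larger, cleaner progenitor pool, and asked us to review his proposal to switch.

Measure CDX2 inside the PDX1+/NKX6.1+ population before switching. Stain all three proteins together at the end of stage 4, with definitive endoderm as the negative control. Plot CDX2 against NKX6.1, then calculate triple-positive cells divided by all PDX1+/NKX6.1+ cells. Whole-culture CDX2 will mislead, because productive cultures can contain it in NKX6.1-negative cells.

The lean recipe leaves BMP signaling unopposed. Under those conditions, the very cells he counted can express intestinal genes, and the culture may produce almost no C-peptide. Having fewer early endocrine cells does not make it the better preparation.

If the overlap is extensive, he should add 50 ng/mL Noggin from stage 2 through stage 4, checking that CDX2 falls and double-positivity holds. Even that profile is insufficient, as 100 nM LDN193189 in stage 2 alone can produce it with no endocrine benefit.

The evidence is narrow, and there is no validated cutoff. He should put each candidate and the established recipe through identical induction, check NEUROD1 and NKX2.2 around day three, and let C-peptide+/NKX6.1+ yield decide.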